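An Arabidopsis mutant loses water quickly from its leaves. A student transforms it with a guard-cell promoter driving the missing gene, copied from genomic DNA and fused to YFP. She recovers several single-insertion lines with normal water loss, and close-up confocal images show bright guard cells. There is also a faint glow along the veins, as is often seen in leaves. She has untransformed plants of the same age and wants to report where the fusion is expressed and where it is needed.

Question 1. Which tissues should she predict?

She should predict guard cells plus any candidates suggested by the rest of the construct. The promoter alone can give too short a list, because native introns may contain enhancers. Worms illustrate the risk: a single-copy germline construct can also be expressed in the intestine, possibly through intronic GATA-factor sites, though that mechanism is untested. She should list all retained native sequence and scan both intron strands for sites of plant tissue-defining factors. About 2Lp matches arise by chance, where L is total intron length and p is the per-position match probability given base composition. Hits therefore only guide her search, and she must check her own lines to learn whether they are affected.

Question 2. Can she dismiss the veins as autofluorescence?

She cannot yet, and this is the most important check. Vein cell walls do autofluoresce, but that can hide real YFP. She should survey whole plants, including long exposures, and image age-matched untransformed plants identically. She then subtracts the controls' mean vein intensity and weighs the remainder against their variation. An excess specific to the YFP channel in independent lines is probably real. Looking for transgene RNA in the veins will help distinguish local expression from imported protein. Comparing mutated sites or synthetic introns, ideally at the same locus, tests the introns. If the signal stays, she should examine the promoter, untranslated regions and insertion site.

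Question 3. If the vein signal is real, what does rescue establish?

It establishes that the fusion works, but either tissue could be responsible. She should remove the extra expression, for example by using cDNA with synthetic introns, verify the new pattern, and confirm that water loss is still normal. Only then can she assign the effect to guard cells. Claiming that the native gene is expressed in veins would require examining its endogenous product.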